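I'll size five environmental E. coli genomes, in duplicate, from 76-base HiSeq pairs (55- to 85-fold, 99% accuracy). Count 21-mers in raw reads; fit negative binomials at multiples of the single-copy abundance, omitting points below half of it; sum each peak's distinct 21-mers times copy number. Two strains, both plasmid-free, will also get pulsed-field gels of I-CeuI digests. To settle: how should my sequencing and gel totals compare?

The totals should match. Weighting distinct 21-mers by copy number counts the whole chromosome, repeats included, as does summing the I-CeuI fragments, and these two strains have no plasmids to complicate the comparison.

Errors in raw reads could undo this if they erased true 21-mers or added false ones to the fitted peaks. At 99% accuracy, about 81% of 21-mers are read correctly. Each read yields 56, so the single-copy peak should sit at roughly 33- to 51-fold, deep enough that virtually every true 21-mer is seen many times. The false ones will be numerous, but mostly seen once or twice, far below the cutoff of roughly 16 to 25. Errors therefore move the peaks left while leaving the number of distinct 21-mers in each essentially unchanged, and that number is what I sum.

The expectation of agreement holds. Sequencing and gel totals should be within a few percent, with sizing of the largest gel fragments probably the main uncertainty, and the duplicates should agree more closely still.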